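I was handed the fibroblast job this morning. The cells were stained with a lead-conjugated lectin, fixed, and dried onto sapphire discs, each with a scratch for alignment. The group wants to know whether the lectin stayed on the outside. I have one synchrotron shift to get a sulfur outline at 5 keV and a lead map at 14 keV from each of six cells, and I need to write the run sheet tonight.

My instinct is to get outlines first, but drying doesn't guarantee that these cells will hold their size at 5 keV. If they contract, surface lead will land inside the old outline and I'll wrongly call it internal. The scratch only lets me correct drift.

So I'll run all six lead maps first, and finish with sulfur at the briefest dwell that shows an edge. Reports from other labs are mixed, which means I should measure the cells in photographs before and after to learn whether ours shrink.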